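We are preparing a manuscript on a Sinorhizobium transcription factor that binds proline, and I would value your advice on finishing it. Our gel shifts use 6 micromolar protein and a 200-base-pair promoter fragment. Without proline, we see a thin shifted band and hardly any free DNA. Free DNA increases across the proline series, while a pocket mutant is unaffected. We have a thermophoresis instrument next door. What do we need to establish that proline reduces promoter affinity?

Your priority is to learn whether the returning DNA comes from soluble complex or from precipitate. Proline could prevent nonspecific precipitation while leaving affinity nearly intact. Both mechanisms depend on the pocket, so the mutant cannot distinguish them.

1. Titrate protein against unrelated DNA of similar length. If both fragments vanish without discrete bands, suspect aggregation.

2. Scan whole lanes and measure free probe F, complex C, wells W and smear. Normalize to the DNA-only lane, because within-lane percentages conceal losses. Calculate missing probe as 1 − F − C − W − smear. Falling C supports release, whereas constant C with falling well or missing signal points to solubilization.

3. Prepare each protein with and without DNA and proline. Look for cloudiness, and compare supernatant signal before and after spinning.

4. Run replicate thermophoresis titrations on cleared samples with no ligand, saturating proline and a nonbinding analogue. Heavy pelleting invalidates your nominal concentrations, so fix that with less protein or adjusted salt or detergent.

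5. Calculate Kd with proline over Kd without. Report weakening only if it clearly surpasses experimental uncertainty and the analogue's effect.

An unchanged Kd would still leave room for regulation through other sites or partners in cells.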